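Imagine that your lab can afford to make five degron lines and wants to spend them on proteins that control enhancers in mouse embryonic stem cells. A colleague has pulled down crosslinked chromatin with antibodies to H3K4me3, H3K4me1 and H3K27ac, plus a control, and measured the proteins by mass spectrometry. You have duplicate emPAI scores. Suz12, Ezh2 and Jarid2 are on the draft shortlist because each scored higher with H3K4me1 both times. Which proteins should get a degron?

Before you order anything, set those three aside. They belong to PRC2, which binds bivalent promoters in these cells, and you could spend most of your enhancer budget studying promoter repression.

How did they reach the list? The antibody collects fragments, so a protein's score reflects the marks on everything it covers. Polycomb covers broad stretches around repressed promoters, where H3K4me3 and H3K4me1 can be equally scarce. You should expect almost equal scores, with PRC2 slightly on the H3K4me1 side. Seeing that twice, or in three subunits, cannot reassure you, because each measurement samples the same chromatin.

So let us rebuild the shortlist. First, average the replicates and keep proteins at least fivefold above the control. Second, divide H3K4me3 by H3K4me1, write down the ratio, and pencil in promoter above one and enhancer below one.

Third, and this matters most, flag every PRC1 and PRC2 subunit by name. PRC1 may land on the promoter side, but that call is unreliable too. Label other close scores ambiguous, without assuming that they mean binding to both elements.

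Fourth, for proteins with emPAI of about 0.1 or more, divide the H3K27ac score by the larger of the two methylation scores. This roughly ranks activity. A low value with a near tie fits repressed promoters, although it does not prove them.

Fifth, wherever ChIP-seq exists, correlate the protein's binned signal with each mark, and inspect whole bound regions with several kilobases of flank. Use the margins of the wrong calls to define a near tie, and report accuracy for each class with and without Polycomb. The evidence for this pattern comes from one cell line and protocol, so there is no universal cutoff to borrow.

Now choose your five from the unflagged proteins that clearly favor H3K4me1.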